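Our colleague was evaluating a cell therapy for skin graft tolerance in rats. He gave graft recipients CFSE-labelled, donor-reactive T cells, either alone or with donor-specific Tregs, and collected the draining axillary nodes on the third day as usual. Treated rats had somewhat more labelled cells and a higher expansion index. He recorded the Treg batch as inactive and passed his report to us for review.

The batch should not be written off on these data. Besides limiting division, antigen-specific Tregs may keep divided cells from leaving the node. Control nodes meanwhile lose their most divided cells to the circulation, so a working therapy could produce just this picture. His expansion index, ΣNᵢ/Σ(Nᵢ/2ⁱ) for Nᵢ cells in generation i, describes only the cells he recovered.

Support for retention is indirect and comes from mice, so he must establish the timing in grafted rats. A pilot without Tregs should locate first division, arrival in the spleen and the fall in node numbers. He should then sample both arms on consecutive days across that interval, using at least three to five rats per arm daily.

From each rat, he needs total responder numbers, CFSE profiles and apoptosis staining for the draining nodes, spleen, graft and a remote node. If treated nodes keep filling while control nodes empty, delayed exit is likely. If responders are fewer across organs and retain more dye, with similar apoptosis, he has evidence that the batch restrains proliferation.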